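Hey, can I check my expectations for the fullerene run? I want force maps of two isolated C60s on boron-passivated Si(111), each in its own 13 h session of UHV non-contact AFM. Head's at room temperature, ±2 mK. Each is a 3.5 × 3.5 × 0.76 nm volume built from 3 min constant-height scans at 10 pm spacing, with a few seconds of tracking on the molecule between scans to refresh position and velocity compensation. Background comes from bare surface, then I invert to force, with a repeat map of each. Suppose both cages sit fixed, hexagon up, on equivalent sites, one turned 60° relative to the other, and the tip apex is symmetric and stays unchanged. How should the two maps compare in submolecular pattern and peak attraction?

With a hexagon uppermost, C60 has threefold symmetry about the surface normal, because that hexagon is bordered by alternating pentagons and hexagons. A 60° turn therefore swaps those directions while presenting the same kinds of atoms at the same heights. A symmetric, unchanged tip adds no orientation of its own.

Residual drift could blur that comparison by misregistering the slices. Each volume needs about 77 scans, or roughly four hours, but the error is reset every three minutes. To scramble features 140 to 250 pm apart, it would have to approach 100 pm between corrections. With ±2 mK stability and refreshed velocity compensation, I'd roughly expect a few picometres to ten. That could add a little scatter to the inverted force, which your repeat maps will reveal, but it won't change the pattern.

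The other consideration is whether the support does more than hold the cages. The adatom lattice looks sixfold, but the layers beneath are threefold, so the two orientations need not bond identically even on equivalent sites. However, boron passivation empties the adatom dangling bonds and keeps the coupling fairly weak, and the tip probes carbon about 0.7 nm above the contact. Changing the peak attraction appreciably would take substantial charge transfer or distortion in one cage alone, which is unlikely. Any small height difference just shifts the force curve along z.

Expect the same submolecular pattern rotated by 60°, with essentially the same peak attraction. The top ring itself may look almost unchanged, while the threefold features around it swap directions, which is equivalent to a 180° turn. Rotate one map about its cage centre, align the heights on the force minimum, and the two should overlay to about the level at which each agrees with its own repeat.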